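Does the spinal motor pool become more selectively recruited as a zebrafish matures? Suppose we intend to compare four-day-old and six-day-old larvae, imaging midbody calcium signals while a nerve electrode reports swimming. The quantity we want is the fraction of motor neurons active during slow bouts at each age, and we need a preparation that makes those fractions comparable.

Remove only the skin, and load the dye with the muscle intact. The reason follows from how the fraction arises.

A neuron is counted only if it holds dye, so we measure active labeled cells divided by all labeled cells. For that to represent the pool, labeling must be broad and mostly confined to motor neurons. At 4–6 days, bathing skinned midbody muscle in Rhod-2 AM achieves both, reaching roughly 85% of motor neurons with about 5% of labeled cells off target. Exposing nerves therefore adds unneeded surgery, and any injury could alter the numerator.

Dissolve 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO and dilute 1:50. Skin both flanks under anesthesia, bathe for one hour, and wash well in zebrafish Ringer's.

Unequal labeling could imitate maturation, so count Rhod-2 overlap with GFP-marked motor neurons at each age. This is an indirect check, since the recording dye may load differently. If both ages approach those figures, load Calcium Green-1 AM identically, remove the anesthetic, and compare paralyzed larvae at 20 Hz.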